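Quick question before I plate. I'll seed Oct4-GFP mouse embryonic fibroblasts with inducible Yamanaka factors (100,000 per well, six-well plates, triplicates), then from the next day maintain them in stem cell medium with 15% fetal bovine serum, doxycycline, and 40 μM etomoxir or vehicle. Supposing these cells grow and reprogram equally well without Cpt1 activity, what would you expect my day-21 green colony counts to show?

If Cpt1 is dispensable for both growth and reprogramming, blocking it shouldn't move the counts, so any difference would have to come from etomoxir doing something else. It can inhibit respiratory complex I and tie up coenzyme A, and three weeks of that could cost you colonies. Is your dose high enough, though? Those effects are mainly a concern at roughly 100–200 μM and above. You're at 40 μM, and the albumin in 15% serum should bind some of this lipophilic drug, lowering the free concentration further. Cells also lean increasingly on glycolysis as they reprogram, so a slight respiratory effect is unlikely to matter much. I wouldn't call 40 μM perfectly selective, but I wouldn't expect enough toxicity in this medium to stand out from ordinary variation among triplicates.

Both arms start with the same cell number and get the same doxycycline, so go ahead and plate. I'd expect about the same number of Oct4-GFP colonies with etomoxir as with vehicle on day 21, within well-to-well scatter.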